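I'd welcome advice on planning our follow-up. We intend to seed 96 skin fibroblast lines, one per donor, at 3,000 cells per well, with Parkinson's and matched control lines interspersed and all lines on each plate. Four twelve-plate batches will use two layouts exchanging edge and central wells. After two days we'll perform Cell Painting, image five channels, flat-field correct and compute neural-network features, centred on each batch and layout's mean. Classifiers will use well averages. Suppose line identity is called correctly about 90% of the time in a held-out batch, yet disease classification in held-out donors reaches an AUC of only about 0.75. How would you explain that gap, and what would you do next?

Consider what a fibroblast goes through here. It is detached, waits in suspension, lands in a well, spreads over several hours and perhaps divides once or twice before staining. Waiting time and edge evaporation could leave marks that resemble line identity. To explain 90% accuracy, however, those marks would have to distinguish 96 lines and recur in a separate batch. Two days of recovery, interspersed lines and exchanged positions make that unlikely, although training on one layout and testing on the other is a useful check, since centring does not remove individual well effects.

The cell also senses its neighbours and carries its history. A slow-growing or partly senescent line will be larger, flatter and sparser every time it is plated. Biopsy, clonal selection and passage history could therefore contribute substantially to its fingerprint. They would create a false disease signal only if they differed systematically between patients and controls, which nothing you describe establishes. Otherwise they add donor variation that makes diagnosis harder.

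The two tasks also ask different things. Identification can use any stable peculiarity of a line already seen in many wells. Diagnosis needs a feature shared with unseen people, and its effective sample size is at most 96, however many wells you image. After weeks in rich medium, a skin cell retains its genotype and some epigenetic history but experiences little of the stress facing an ageing dopaminergic neuron.

I would read the gap as a reproducible assay detecting strong individuality alongside a modest, probably heterogeneous disease signal. The AUC is uncertain by roughly 0.1 either way. Spend the follow-up on more independent donors, testing a frozen classifier, because extra replicate plates will add little. Meanwhile, examine donor-level scores against cell count, passage and clinical or genetic subtype. Second biopsies from a few donors would show whether the fingerprint belongs to the person or the culture.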